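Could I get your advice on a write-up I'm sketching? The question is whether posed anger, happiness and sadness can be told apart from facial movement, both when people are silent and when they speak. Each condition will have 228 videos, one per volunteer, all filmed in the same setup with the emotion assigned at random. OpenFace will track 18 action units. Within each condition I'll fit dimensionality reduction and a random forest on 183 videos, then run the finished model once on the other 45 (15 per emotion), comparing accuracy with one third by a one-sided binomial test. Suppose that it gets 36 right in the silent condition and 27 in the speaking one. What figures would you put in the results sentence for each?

Let's see, 36 of 45 is 80% and 27 of 45 is 60%, against 15 correct expected by guessing. With only 45 test videos, is the binomial a fair description of chance? It would mislead if predictions were linked through repeated volunteers or overlapping cross-validation folds, if the test videos had influenced the fitting, or if unequal classes rewarded picking the commonest emotion. You have one video per person, balanced classes and a finished model tested once, so none of that applies. The exact test also needs no large sample. Fixing 15 per emotion can make the chance distribution slightly narrower than the binomial, which only makes your test conservative.

The standard deviation under chance is about 3.2 correct videos, so even 27 is nearly four standard deviations above expectation. The exact upper tails come to about 2 × 10⁻¹⁰ for 36 and 0.0002 for 27. I'd add Wilson intervals to show how precisely each accuracy is estimated.

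So I'd write: "Posed emotions were classified above the chance level of one third in held-out videos, both when participants were silent (36/45, 80%, 95% CI 66–89%, p < 0.001) and when they spoke (27/45, 60%, 95% CI 45–73%, p < 0.001; one-sided exact binomial tests)."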